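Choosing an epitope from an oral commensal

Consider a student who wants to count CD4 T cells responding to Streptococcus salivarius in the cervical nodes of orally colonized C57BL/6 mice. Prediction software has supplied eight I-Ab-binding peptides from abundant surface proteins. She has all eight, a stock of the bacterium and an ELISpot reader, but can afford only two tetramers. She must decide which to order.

She should put the peptides in the mice and the bacteria in the wells. The opposite arrangement can miss a useful epitope, probably because a whole organism spreads the response thinly. Peptide immunization makes the relevant cells plentiful, and bacterial recall then reveals whether natural processing produces their target.

Each group receives 100 µg of one peptide under the skin, with 25 µg LPS in incomplete Freund's adjuvant. A further group receives only adjuvant. Twelve days later, she purifies CD4 cells from spleen and draining nodes and seeds 500,000 per well with 300,000 irradiated naive splenocytes. The five separate stimuli are peptide at 25 µg/mL, killed bacteria, medium, an unrelated peptide and ConA. She titrates the bacteria, starting around 10⁸, and develops IFN-γ spots after roughly 46 hours.

A candidate passes when its peptide and bacterial counts, less medium, both exceed those of the adjuvant group. Strong peptide recall alone shows only immunogenicity.

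Evidence for this approach is narrow, and cultured bacteria may differ from those in the mouth. She must therefore verify each tetramer by comparing orally colonized and sham-treated animals.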